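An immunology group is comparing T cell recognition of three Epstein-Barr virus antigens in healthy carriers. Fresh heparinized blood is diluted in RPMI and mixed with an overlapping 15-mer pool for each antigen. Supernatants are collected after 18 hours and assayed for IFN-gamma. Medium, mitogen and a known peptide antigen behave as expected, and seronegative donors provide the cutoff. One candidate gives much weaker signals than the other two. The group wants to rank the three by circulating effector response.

IFN-gamma accumulates only if antigen lasts long enough to stimulate the responding cells. Week-long responses require sustained stimulation, so peptides in whole blood can fail, probably through degradation, making recombinant protein preferable. That evidence is preliminary and mixed, and anyone culturing for a week should compare both formats at both durations.

Here, harvest comes at 18 hours. Existing effector cells respond without dividing, so peptides last long enough. It follows that the usual calculation applies: subtract each donor's medium value, apply the cutoff and rank the pools. The weak candidate can be reported as eliciting the smallest circulating effector response.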